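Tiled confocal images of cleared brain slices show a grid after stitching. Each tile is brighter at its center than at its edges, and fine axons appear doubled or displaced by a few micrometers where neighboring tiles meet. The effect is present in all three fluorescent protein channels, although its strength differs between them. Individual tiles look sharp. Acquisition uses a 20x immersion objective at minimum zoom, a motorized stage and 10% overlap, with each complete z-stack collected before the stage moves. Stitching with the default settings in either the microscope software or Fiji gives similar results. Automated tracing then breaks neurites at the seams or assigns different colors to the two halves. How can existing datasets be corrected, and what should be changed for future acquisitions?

The likeliest explanation is that minimum zoom includes the edge of the objective's field, where both brightness and geometry deteriorate. Vignetting makes the grid and alters color ratios because it differs between channels, while distortion displaces axons in a way that sliding tiles cannot fix. Both are usually correctable from the raw tiles.

1. Inspect an unblended overlap. Mismatch that varies along the seam indicates distortion or slight scan rotation relative to the stage. A uniform offset indicates stage error or failed registration. Offsets between colors within one tile indicate chromatic aberration, and mismatch that changes erratically with depth suggests sample movement.
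2. Correct shading separately for each channel. Subtract the detector offset and divide by a normalized image of uniform dye taken with the same optics and zoom, or estimate the profile from many tiles with BaSiC in Fiji. Avoid normalizing tiles individually, which changes colors.
3. Correct geometry using a calibration grid or overlapping images of multicolor beads, and align the channels to one reference.
4. Restitch in 3D with BigStitcher, starting from stage coordinates and refining with interest points and an affine model. Use nonrigid fusion if doubling remains, particularly if you lack a calibration. Apply the same stitching transforms to all channels.
5. Check a 2 by 2 region before processing everything. An axon should stay single and keep its channel ratios across each seam. If it doesn't, trace within tiles and join the fragments in the overlaps.

For future acquisitions, zoom to about 1.5 to 2 and use 15 to 20% overlap, accepting more tiles. Have the scan rotation and pixel size calibrated against the stage, match the immersion medium and correction collar to the clearing solution, and secure the slice after letting it equilibrate, ideally overnight. Record dye and bead references with each configuration. If dark strips appear only in the later tile of each pair, the overlaps are also bleaching, so lower the laser power.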